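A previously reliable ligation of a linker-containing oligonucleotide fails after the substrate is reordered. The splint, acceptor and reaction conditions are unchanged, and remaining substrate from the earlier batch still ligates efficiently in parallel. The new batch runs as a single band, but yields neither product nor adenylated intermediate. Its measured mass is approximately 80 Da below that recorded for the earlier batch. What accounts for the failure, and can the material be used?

The new batch almost certainly lacks its 5′ phosphate, and it can very likely be rescued. A phosphate adds 80 Da, and ligase must transfer AMP to that group before sealing the nick, so its absence explains why neither intermediate nor product appears. A single band is expected, since the whole batch is affected.

Check the order and synthesis report first. Oligonucleotides are supplied with a 5′ hydroxyl unless phosphorylation is specified, and it is easily dropped on reordering. If it was specified, the mass is good grounds for a free replacement.

To use the existing material:

1. Treat up to about 300 pmol in 50 µL with 10 units of T4 polynucleotide kinase for 30 to 60 minutes at 37 °C. T4 DNA ligase buffer is convenient because it contains 1 mM ATP, whereas standard kinase buffer usually needs ATP added.
2. Inactivate the kinase at 65 °C for 20 minutes, so that it cannot phosphorylate the splint or acceptor and allow side products.
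3. Add splint and acceptor, anneal, and ligate as usual, supplementing with fresh ATP. Cleanup is normally unnecessary.
4. Run untreated new material and the earlier batch alongside. Restored ligation confirms the diagnosis, and the remainder can then be treated in bulk.

If rescue is only partial, measure the mass again to see whether the 80 Da has been fully regained. Kinase may work poorly when the linker lies within a few nucleotides of the 5′ end, in which case more enzyme and a longer incubation are worth trying. Desalt first if the stock contains ammonium salts, which inhibit the enzyme. If the 5′ end is the linker itself, or phosphorylation stays incomplete, reorder with a chemically installed 5′ phosphate, which is also the better choice for future batches.

For rate measurements, confirm complete phosphorylation before comparing batches, because any remaining hydroxyl form will lower the apparent endpoint.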